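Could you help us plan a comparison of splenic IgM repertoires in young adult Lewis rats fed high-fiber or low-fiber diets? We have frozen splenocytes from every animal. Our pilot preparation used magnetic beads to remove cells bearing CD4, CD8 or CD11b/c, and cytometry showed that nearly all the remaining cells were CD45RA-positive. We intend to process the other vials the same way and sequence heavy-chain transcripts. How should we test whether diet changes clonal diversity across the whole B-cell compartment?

Change the enrichment before making libraries, because it determines which clones you can see. Unlike their mouse counterparts, most rat marginal zone (MZ) B cells express CD4, nearly half at about the level of T cells. Your beads could discard half or more of this large subset while sparing follicular cells. You would sequence a repertoire skewed toward follicular and CD4-low MZ cells, and could miss a dietary effect despite excellent purity.

1. Take anti-CD4 out of the cocktail and any dump channel. Use CD3 or TCRαβ to remove T cells, and keep CD11b/c for myeloid cells.
2. Try each depletion antibody on unseparated splenocytes. Examine follicular cells separately from CD45RA-positive, HIS57-bright MZ cells, and reject any reagent that stains either subset. CD1d alone will not define the MZ cells, since macrophages and dendritic cells are just as bright.
3. Split a spare vial between the old and revised cocktails. For each subset, divide the absolute number recovered by the absolute number loaded. MZ recovery far below follicular recovery signals selective loss. This check matters because the loss is predicted from staining and has not been directly measured.
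4. Process all animals with the revised cocktail, mixing the diets within each batch. If non-B cells persist, sort on a positive B-cell marker. Record subset proportions before and after separation.
5. Prepare libraries from equal cell numbers with unique molecular identifiers. Leave out the pilot material, since deeper sequencing cannot restore discarded clones.
6. Assign clones by one consistent rule, subsample to equal molecule counts, and compare diversity between diets with the rat as the unit of replication.

Show each animal's MZ fraction alongside its diversity estimate, because a shift in subset balance can itself change the diversity of the pooled repertoire.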